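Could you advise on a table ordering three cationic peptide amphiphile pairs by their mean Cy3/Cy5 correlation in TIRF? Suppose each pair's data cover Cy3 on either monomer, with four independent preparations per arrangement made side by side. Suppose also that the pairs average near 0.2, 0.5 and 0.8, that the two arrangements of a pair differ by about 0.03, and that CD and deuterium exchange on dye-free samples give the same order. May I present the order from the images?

Yes. An image ranking is questionable when it rests on a single dye assignment, because reversing Cy3 and Cy5 in such fibers can move the correlation's mean and distribution. Your data already cover both assignments with independent preparations. The shifts are about a tenth of the gaps between neighboring pairs, and the unlabeled measurements agree, so the ranking has been checked for these pairs under these conditions.

List the preparation means for each assignment, state the labeling and imaging conditions, mention the agreement with CD and exchange, and publish the table in the order you have.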